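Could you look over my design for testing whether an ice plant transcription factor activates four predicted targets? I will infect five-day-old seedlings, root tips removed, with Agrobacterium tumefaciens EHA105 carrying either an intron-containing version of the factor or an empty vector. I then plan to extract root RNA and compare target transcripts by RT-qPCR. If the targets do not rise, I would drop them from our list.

Before dropping any target, establish that the factor is expressed in the tissue you extract. The cut does not tell you where that is. When ice plant seedlings aged three to five days receive pBISN1 from EHA105, removing the tip increases how many stain for GUS, but staining lies chiefly in cotyledons, sometimes in hypocotyls, and not in roots. Unchanged targets in root RNA might simply mean that little factor was made there.

That pattern comes from a reporter stain and is not established for your construct or for RT-qPCR, so work in this order.

First, infect one batch with tips removed as planned, and dissect it into the three organs after co-cultivation, washing and recovery.

Next, measure the factor's spliced, transgene-specific transcript in equal amounts of each. Residual bacteria cannot produce that signal. Cotyledons are your leading candidate, and negative roots would not mean that delivery failed.

Finally, grow the full experiment and harvest the organ with the most transgene signal. Judge your four targets there, against the same organ from empty-vector seedlings.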